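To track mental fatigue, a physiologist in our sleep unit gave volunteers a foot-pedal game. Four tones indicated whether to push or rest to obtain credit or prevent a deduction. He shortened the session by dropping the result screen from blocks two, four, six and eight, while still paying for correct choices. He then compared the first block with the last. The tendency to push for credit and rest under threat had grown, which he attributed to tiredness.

The comparison cannot support that conclusion, because the first block showed results and the last did not. Removing feedback can increase Pavlovian bias by itself, mainly by reducing responses to loss cues. This is only tentatively established and may differ for tones and pedals, but his alternating design lets him check.

He should convert each volunteer's accuracies in every block into (push-to-obtain − push-to-prevent) + (rest-to-prevent − rest-to-obtain). Plotted in order, the scores should zigzag upward on even blocks if the missing screen matters. He should then fit score ~ block type × centered block number, with participant intercepts and, where estimable, block type slopes. Only the adjusted time trend bears on fatigue, and even that could reflect practice.

The revision also needs all four accuracies by block type. Worse push-to-prevent alongside better rest-to-prevent would raise the score even if performance improved overall. Such a shift could come from a diminished sense of control, or from general caution while push-to-obtain remains almost perfect. He should claim neither mechanism from this score alone.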